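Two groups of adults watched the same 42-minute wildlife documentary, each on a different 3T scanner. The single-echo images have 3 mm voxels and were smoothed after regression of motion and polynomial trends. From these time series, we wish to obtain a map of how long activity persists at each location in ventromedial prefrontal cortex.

A quick map would credit neurons with slowness that may belong to noise. To see why, write a voxel's series as the sum of independent neural, white and slow artifactual components, with variance fractions p, w and s. White noise has no memory, so at nonzero lags,

A(t) = p·N(t) + s·S(t),

where N and S are the neural and artifactual autocorrelations. Extra white noise shrinks both terms, but smoothing suppresses it. Extra artifact pulls A toward S, prolonging decay whenever S outlasts N. It also raises the standard deviation, lowering the temporal signal-to-noise ratio, tSNR = (mean before denoising)/SD. Low tSNR and long decay therefore go together.

To measure decay, approximate A(t) by a·exp(−bt) + c over roughly 100 seconds. Setting this to 0.1 gives T = ln[a/(0.1 − c)]/b, provided c < 0.1. Fit T = α + β·tSNR + ε across each scanner's voxels, then correlate ε between scanners. A positive correlation indicates shared structure beyond tSNR, whether neural or anatomical.

This mechanism is unproven, and findings vary among laboratories. Check the sign of β under several smoothing and filter settings, since it could turn positive where thermal noise dominates.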